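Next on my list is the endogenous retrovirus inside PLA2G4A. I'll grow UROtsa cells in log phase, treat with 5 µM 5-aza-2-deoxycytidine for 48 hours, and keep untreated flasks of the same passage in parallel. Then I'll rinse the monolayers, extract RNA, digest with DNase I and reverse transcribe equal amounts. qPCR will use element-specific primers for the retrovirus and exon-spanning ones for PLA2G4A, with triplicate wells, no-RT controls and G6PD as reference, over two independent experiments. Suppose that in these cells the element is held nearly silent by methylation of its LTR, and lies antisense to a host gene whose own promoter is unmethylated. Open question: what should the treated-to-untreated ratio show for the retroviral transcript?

I expect the drug to act on this element. Decitabine is incorporated during replication and traps DNMT1, and 48 hours of log-phase growth should allow roughly one or two rounds of DNA synthesis. The compound decays in medium, and 5 µM may slow division, so demethylation will be partial. But when methylation is what keeps an LTR nearly silent, freeing even a minority of copies should raise its output substantially. The unmethylated host promoter has no comparable repression to lose.

My main concern is that PLA2G4A pre-mRNA runs through the element. Unless reverse transcription is strand-specific, element-specific primers will count that RNA too, and neither DNase nor no-RT controls will address it. It could make up much of the untreated signal and compress the ratio. For example, if the background were four times the true basal transcript, a twentyfold induction would read as about fivefold. To hide the rise altogether, though, intronic RNA would have to outweigh even the induced transcript, or fall enough to offset it. Since introns are generally short-lived and scarce, I think compression is more likely than complete masking.

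I also wonder about G6PD, which is X-linked and could be partly reactivated on an inactive X, or respond to drug stress. Even complete reactivation would only roughly double it, and two days of treatment should achieve far less. That could shift a small PLA2G4A change but is unlikely to cancel derepression of a nearly silent element.

So I expect a treated-to-untreated ratio clearly above one for the retroviral transcript, as a rough guess severalfold or more. The direction is more dependable than the magnitude, which may understate the true LTR induction. Strand-specific priming or a neighbouring intronic amplicon would sharpen that number. PLA2G4A may stay level or fall, though a fall alone wouldn't show that the retrovirus caused it.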